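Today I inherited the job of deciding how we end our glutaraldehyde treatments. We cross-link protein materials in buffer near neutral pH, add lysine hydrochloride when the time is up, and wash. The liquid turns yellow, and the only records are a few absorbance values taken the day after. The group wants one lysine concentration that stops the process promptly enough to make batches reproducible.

My first impulse is to add as much lysine as possible. But the reagent is a hydrochloride, so I would be raising salt along with amine, and salt appears to slow this reaction. The fastest dose could lie in the middle of the range. Our old readings cannot tell me, because slow and fast mixtures can reach the same color in a day.

First I need a concentration series. I will adjust the stock to our working pH and make replicates at 20, 50, 100, 150 and 200 mM, using our real glutaraldehyde level, buffer, background salt and temperature. I will watch for pH drift.

Beside those goes 50 mM lysine hydrochloride with 150 mM NaCl. If adding salt alone drags that curve toward the 200 mM one, I have at least part of the explanation, although I will not know whether chloride or general ionic strength is responsible.

I will follow baseline-corrected absorbance at 437 nm in clear solutions, since aggregates scatter. Readings will come every five minutes for the first half hour, then at one and 24 hours. The late value on which the high doses agree becomes A∞, and X(t) = A(t)/A∞ gives apparent conversion. Scaling each curve to its own endpoint would flatter a low dose that never finishes.

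Then I will take the dose with the greatest X in the time our material can bear, including both cross-linking and quenching. Buying the free base is no shortcut if I neutralize it with HCl.

For about 15 mM glutaraldehyde in dilute phosphate, my starting guess is 50 mM for 30 minutes. That leaves roughly a quarter apparently unconverted, so the wash stays. The guess has little evidence behind it, and saline or thick samples could change it.

Finally, I will check that washed material stops stiffening. Colorless adducts escape this measurement, so wherever timing or toxicity matters, a direct aldehyde assay gets the last word.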